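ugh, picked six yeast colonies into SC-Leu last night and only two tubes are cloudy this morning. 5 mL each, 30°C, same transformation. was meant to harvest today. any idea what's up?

Most likely the four are just behind, since colonies often take over a night in SC-Leu.

1. Small or old picks start slowly. Vortex (yeast settle), then check OD600 now and in four hours. If it's rising, keep shaking.
2. They may be background colonies, especially if they were tiny or your no-DNA plate grew. Restreak on SC-Leu and drop any that fail.
3. Your insert may be toxic if it's expressed, making the two fast ones suspect. Compare with empty vector.

You can still harvest the two today and verify the construct. For log phase, dilute to OD600 0.2 to 0.3 and allow four to five hours. Start a few large colonies tonight as backup.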